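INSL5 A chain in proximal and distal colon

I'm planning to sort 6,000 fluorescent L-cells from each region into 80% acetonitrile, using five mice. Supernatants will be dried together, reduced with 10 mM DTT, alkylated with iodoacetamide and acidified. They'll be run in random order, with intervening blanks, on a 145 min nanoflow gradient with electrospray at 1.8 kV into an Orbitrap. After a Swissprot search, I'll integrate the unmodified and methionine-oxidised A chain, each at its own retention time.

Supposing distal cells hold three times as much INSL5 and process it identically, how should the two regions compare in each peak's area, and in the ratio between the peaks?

Your oxidised peak could in principle arise in the electrospray source, so consider the timing first. Oxidation there happens after separation, and its product appears at the unmodified chain's retention time. Sulfoxide already in the sample normally elutes earlier, by roughly a minute or more on such a gradient, against peak widths of tens of seconds. Integrating each at its own time separates them. Source oxidation might remove a few percent of the parent signal, but similarly for both regions.

Oxidation during drying and handling does contribute to the earlier peak. It would distort your comparison if the oxidant ran out, converting a fixed amount instead of a fixed fraction. At a rough 0.01–0.1 fmol per cell, you have 60–600 fmol of INSL5, whereas even 1 µM peroxide in 100 µl supplies 100 pmol. INSL5 cannot appreciably deplete that, and samples with equal cell numbers, dried together, should oxidise by similar fractions. DTT does not appreciably reverse this under ordinary reduction conditions.

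Saturation is also unlikely. Your DTT supplies hundreds of nanomoles, far exceeding the sample's disulfides, and these peptide amounts should sit within the usual working range of nanoflow Orbitrap measurements. The minor peak will simply be noisier in proximal samples.

Expect both peaks to be about three times larger in distal cells, with the same oxidised-to-unmodified ratio in both regions. That ratio includes oxidation during preparation, so it does not measure how much was oxidised in the living cells.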